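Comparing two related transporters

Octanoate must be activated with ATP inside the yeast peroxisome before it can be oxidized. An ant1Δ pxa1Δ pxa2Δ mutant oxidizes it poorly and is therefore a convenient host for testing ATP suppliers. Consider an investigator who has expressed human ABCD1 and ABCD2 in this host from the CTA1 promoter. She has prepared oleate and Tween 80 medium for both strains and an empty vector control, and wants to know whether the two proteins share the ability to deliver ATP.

Both oleate and Tween 80 are sources of oleoyl-CoA, which is a good substrate for ABCD2. It apparently competes with ATP and conceals ABCD2 activity even after washing. ABCD1, which prefers longer chains, remains detectable. The prepared medium could thus make a shared ability seem unique to ABCD1.

The investigator should use ethanol as the carbon source and add no fatty acids. Although induction is weaker, enough β-oxidation capacity remains. After at least 24 hours in selective 0.5% glucose, cells are grown overnight at 28°C in supplemented medium containing 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate (pH 6). Washed cells then receive 10 µM [1-¹⁴C]octanoate for one hour in sealed vials. Labelled CO₂ and acid-soluble products are summed, divided by the product of time and cell number, and compared with the ethanol-grown control.

The competition model rests on intact cells and can be probed by restoring oleate, which should narrow ABCD2's lead over vector. Because oxidation also requires CoA, positives need confirmation with a peroxisomal ATP sensor.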